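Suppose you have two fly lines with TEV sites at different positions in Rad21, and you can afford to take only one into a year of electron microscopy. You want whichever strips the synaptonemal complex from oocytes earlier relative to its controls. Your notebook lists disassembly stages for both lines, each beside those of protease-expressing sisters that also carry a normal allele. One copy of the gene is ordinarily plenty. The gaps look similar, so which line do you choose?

You cannot choose yet. Those sisters built cleavable Rad21 into their chromosomes and then had it cut, which never happens in a null heterozygote. They may show about half the full defect, so the stronger line can drag its own baseline along and look ordinary. Count them as partial-loss animals. For each line, score sisters of the same Rad21 genotype without protease, subtract the experimental disassembly stage from theirs, and rank those differences. Labs disagree about how general this is, so also check your heterozygotes with and without protease.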